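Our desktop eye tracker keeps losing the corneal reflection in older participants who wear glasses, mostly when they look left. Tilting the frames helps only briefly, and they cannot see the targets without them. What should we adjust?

Adjust the camera and illuminator angle, and keep the glasses on. Since tilting helps, the likeliest cause is lens glare that returns as the frames settle. Watch the live eye image while the participant looks slowly left, and match the fix to what you see.

1. If a bright patch crowds the corneal reflection, lower the camera and illuminator a few centimetres and aim them up more steeply, or move the illuminator sideways. Clean the lenses, reset the thresholds and use a chin rest to stop head turns. A glasses strap and foam under the arms will hold a helpful tilt.
2. If the reflection vanishes behind the rim or splits at a bifocal line, reseat the glasses or track the other eye, which is often the quickest fix.
3. If it slides onto the white of the eye, move the illuminator toward the participant's left or bring the targets inward.

Recalibrate afterwards and validate at your leftmost target.

If it still drops out, use large, anti-reflection coated, single-vision lenses suited to the screen distance. A few pairs of reading glasses will cover people who only need near correction. Pupil-only tracking is the last resort, and needs firm head support and frequent drift checks.

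Check your existing data by target side too, since these losses could create a false asymmetry.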